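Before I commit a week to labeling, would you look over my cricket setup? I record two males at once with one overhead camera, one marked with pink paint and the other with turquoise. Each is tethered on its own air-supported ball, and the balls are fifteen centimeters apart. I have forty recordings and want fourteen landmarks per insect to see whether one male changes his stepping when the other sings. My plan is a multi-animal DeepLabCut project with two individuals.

Go ahead with that plan. Multi-animal mode runs into trouble when animals crowd together, because points get lost or reassigned as it builds bodies and follows them over time. If your painted males were wrestling, I would suggest trying a single-animal project with a separate set of named parts for each. Tethered fifteen centimeters apart, they can never overlap, so there are no contact losses to recover.

Set `multianimal=True` and give both individuals the same fourteen landmarks. Label both crickets in frames that cover standing, singing, and all phases of the stride. Train the network, run tracking, and identify each male by his ball.

Keep a few recordings out of training and label a sample of their frames by hand. Count predictions with the right male and landmark that fall within a tolerance much smaller than a step, then divide by all your hand-labeled points. Look especially for confusion between neighboring legs and for sudden jumps. Once those checks are satisfactory, align the steps to song onset.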